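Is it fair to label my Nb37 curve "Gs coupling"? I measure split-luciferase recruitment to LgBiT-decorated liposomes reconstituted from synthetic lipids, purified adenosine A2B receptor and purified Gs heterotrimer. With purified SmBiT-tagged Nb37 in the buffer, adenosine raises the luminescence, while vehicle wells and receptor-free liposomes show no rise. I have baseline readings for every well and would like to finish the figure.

Yes, divide each well by its average baseline, subtract the mean vehicle curve from the mean adenosine curve, and label the result Gs coupling. That label becomes risky in cells where A2B also activates Gq/11, because Nb37 recruitment then includes a Gq/11-dependent portion. There you would measure what persists in 1 µM YM-254890. Your liposomes were assembled from purified components, and Gs is their only G protein. The inhibitor would have no Gq/11 to block, so your existing controls and ordinary analysis are enough for this figure.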